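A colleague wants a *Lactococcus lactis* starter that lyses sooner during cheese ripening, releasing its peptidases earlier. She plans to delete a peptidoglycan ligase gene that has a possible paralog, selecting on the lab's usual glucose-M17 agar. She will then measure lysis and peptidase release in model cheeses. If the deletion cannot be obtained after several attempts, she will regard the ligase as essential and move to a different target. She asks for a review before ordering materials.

The cheese experiments all depend on obtaining the mutant, and the rule for abandoning it is the weak point. Repeated failure on glucose-M17 would not establish that the ligase is essential, or even that an established mutant could not grow on that agar.

Walled *Kitasatospora viridifaciens* shows why. Its *murG* deletion is not recovered on routine maltose-yeast extract medium, but is recovered on high-sucrose L-phase medium (LPMA), and the mutant then grows and sporulates normally on the routine medium. The enzyme MglA stands in for MurG, and high osmolarity conceivably helps by turning on its gene. A lactococcal ligase is some distance from that case, so LPMA could make no difference here. Still, with a wall gene and a possible backup, a second set of plates is cheap compared with discarding a useful target.

I recommend these changes:

1. Split a single knockout transformation between glucose-M17 and LPMA, with the same selection in each. Use the whole LPMA recipe, as the horse serum might matter too.
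2. Delete a known dispensable gene in parallel on both media. This checks that the procedure works and that her strain can be recovered on LPMA.
3. Keep the LPMA arm on that medium throughout integration, excision and purification, until sensitive PCR finds no intact ligase gene.
4. Compare the media by confirmed deletions per colony screened. Colony numbers alone would include cells that retain the gene.
5. Move confirmed mutants to glucose-M17 and then to milk, comparing growth and acidification with the parent.
6. Measure lysis and peptidase release in the model cheeses even if the mutant looks ordinary. A normal appearance can hide effects, as with the *murG* mutant's greater sensitivity to penicillin and ampicillin, although faster lysis would have to be shown directly.

She should add LPMA to her order, keep the ligase as her target through this comparison, and build the starter on whichever medium produces verified deletions.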